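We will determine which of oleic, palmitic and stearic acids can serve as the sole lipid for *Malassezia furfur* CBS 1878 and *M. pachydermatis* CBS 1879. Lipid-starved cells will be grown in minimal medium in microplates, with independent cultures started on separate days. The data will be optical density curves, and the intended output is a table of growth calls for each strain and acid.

Growth calls will rest on cultures given 1 mM fatty acid in 1% Tergitol NP-40. Both strains grow on oleic or palmitic acid in this carrier, which supports no growth itself. Brij-58, customary for *Saccharomyces* fatty acid synthase mutants, can make usable acids appear unusable under our conditions. The mechanism is unresolved, and the evidence is limited beyond *M. furfur* on oleic acid in 1% Brij.

1. Colonies from modified Dixon medium (mDixon) will be suspended in Tween-free water. Cells will be starved at about 5 million per ml in glucose, ammonium nitrate and salts, free of lipid and detergent, for three days at 33°C and 180 rpm.
2. Stocks of 10 mM acid in 10% Tergitol will be warmed, filtered and diluted tenfold, with saturated stocks rewarmed before use. These first two steps are practical recipes rather than demonstrated improvements.
3. Every 96-well plate will carry inoculated Tergitol-only and mDixon controls, and a cell-free blank for each supplement.
4. OD600 will be recorded hourly for 72 hours at 33°C, and each well's matching blank will be subtracted.
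5. A positive call will require corrected OD600 above that of the Tergitol-only control, because residual lipid may support weak growth. It will also require microscopic confirmation, because palmitic and stearic acids partly aggregate and blanks correct this imperfectly. Stearic acid may give less growth than palmitic acid.
6. Growth without added lipid will prompt further washing or starvation. Failure in mDixon will prompt replacement of the inoculum.

Any conclusion that depends on absent growth will first require a comparison of 1% Brij-58, 1% Tergitol and no detergent, each with and without 1 mM oleic acid, alongside mDixon. We will report remaining negatives as no growth detected with the stated carrier, and will not classify those acids as unusable.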